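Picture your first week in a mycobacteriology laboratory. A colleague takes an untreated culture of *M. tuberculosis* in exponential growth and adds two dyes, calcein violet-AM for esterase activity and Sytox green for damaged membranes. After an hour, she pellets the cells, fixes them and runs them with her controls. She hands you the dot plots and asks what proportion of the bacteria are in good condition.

The words an experienced microbiologist hears are "exponential growth." They tell her to anticipate roughly 90–95% of cells with calcein alone, and no more than about 5% with Sytox alone.

You might have guessed two thirds, allowing for a waxy wall and a harsh fixative. Yet the dye gets in perfectly well, and formaldehyde preserves both signals. Two thirds is what you expect from a culture well into its second week, when many cells carry both dyes even though colony counts remain high.

You can also produce that low number with your mouse. Put a crosshair against the unstained cloud, and living cells with a faint Sytox glow may land on the wrong side. So let unstained cells decide where calcein begins, then open the untreated, dual-stained sample and enclose its whole live cloud. Outline stained, heat-killed cells separately, and test your gates on known mixtures.

Our benchmark comes from a single strain in one laboratory, so run a young culture to check it whenever you change strain or medium.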